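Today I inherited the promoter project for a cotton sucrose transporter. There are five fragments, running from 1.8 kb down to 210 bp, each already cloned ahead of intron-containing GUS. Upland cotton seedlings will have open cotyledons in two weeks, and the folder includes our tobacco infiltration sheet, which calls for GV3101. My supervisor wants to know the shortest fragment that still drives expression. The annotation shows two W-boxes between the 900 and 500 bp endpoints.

The answer depends on telling a feeble fragment from a silent one, so I can't afford that tobacco sheet. GV3101 could forfeit about nine tenths of the signal available with LBA4404, and even EHA105 would forfeit about three quarters. All five fragments and the promoterless vector therefore go into LBA4404.

Since the evidence for those proportions is slim, I'll include GV3101 in a pilot with the longest and shortest fragments. Sampling on days three, four and five should show when the short one best clears background in healthy tissue. For the real run, I need at least three seedlings per fragment. I'll report 4-MU per minute per milligram of protein, less the promoterless value.

The W-boxes need separate thought. LBA4404 provokes the strongest wound response of the three, so a fall between 900 and 500 bp might only mean that I removed an infection response. Silwet L-77 would aggravate that, and it stays on the shelf. I'll retest that pair in EHA105 with 0.01% Tween 20 before assigning the region a role in normal expression.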